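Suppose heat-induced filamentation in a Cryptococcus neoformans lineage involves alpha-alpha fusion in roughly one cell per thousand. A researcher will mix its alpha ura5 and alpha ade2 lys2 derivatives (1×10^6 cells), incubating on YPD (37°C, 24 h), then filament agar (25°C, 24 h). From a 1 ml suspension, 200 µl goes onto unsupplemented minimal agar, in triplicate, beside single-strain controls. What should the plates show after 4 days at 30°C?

Let's work out what can grow. One parent needs uracil and the other needs adenine and lysine, so neither should form colonies on minimal agar. The mutations are recessive and in different genes, so fusion between the two gives a prototroph.

Now we count. Ignoring growth, 200 µl carries a fifth of 10^6 cells, or 2×10^5. At one in a thousand, about 200 cells take part in fusion, giving about 100 products. In an equal mixture only half of the pairings join different parents, so we get roughly 50 selectable products per plate. Could losses erase that? We'd need recovery to fall to around 1%, which is unlikely for a well-mixed population, since alpha-alpha diploids can grow as yeast. Growth on YPD also works in our favour, as it could raise the cell number tenfold or more before harvest.

Could we get colonies without fusion? Reversion of ura5 should be orders of magnitude rarer, the other parent needs two reversions, and the single-strain plates check both. Carried-over nutrients or cross-feeding might support a haze or pinpoint growth, but are unlikely to give vigorous colonies that survive restreaking.

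So after 4 days we expect distinct prototrophic colonies on all three mixture plates, and none or a rare revertant on the controls. Our rough baseline is 50 to 100 per plate, depending on whether the frequency counts participating cells or fusion events, with hundreds to thousands likely after outgrowth. A tenfold and a hundredfold dilution would keep them countable. Blank mixture plates would argue against fusion at that frequency.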